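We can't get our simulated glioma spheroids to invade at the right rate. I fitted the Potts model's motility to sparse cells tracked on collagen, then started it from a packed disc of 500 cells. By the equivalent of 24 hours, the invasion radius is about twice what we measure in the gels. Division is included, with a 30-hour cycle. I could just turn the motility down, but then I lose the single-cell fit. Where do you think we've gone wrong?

My best bet is that the calibration doesn't transfer. If the sparse cells were on top of collagen and the spheroids are embedded in it, you fitted free surface crawling and applied it to cells that must squeeze through or degrade matrix. Ordinary Potts medium offers no such resistance, and a factor of two would be unsurprising.

The quickest test is to track sparse cells inside the same gel, or detached cells at the edge of existing spheroid movies. Compare both speed and persistence with the model at the same frame interval. If they are slower or turn more often, fit a separate motility for the gel, keeping your present value for the surface assay. An explicit degradable matrix is only worth adding if you want to predict the effects of collagen density or protease inhibition.

If detached cells already match, the model probably releases them too easily or too early. Too many single cells around a loosening core points to weak cohesion, so lower the contact energy between cells relative to that with the medium, which leaves your single-cell fit intact. Plot radius against time as well: matching slopes with a later experimental start suggest a lag after embedding, best handled by comparing from the onset of invasion.

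Next, run the disc with propulsion and division off. If it expands, the cells probably started below their target area, so let it relax before starting the clock. Then restore division and check that target areas halve at mitosis. A 30-hour cycle gives about 1.74 times as many cells in 24 hours, which enlarges a compact disc's radius by 32% but a sphere's by only 20%. That contributes, though it is unlikely to explain the whole gap.

If a gap remains, count each cell's connected components in the disc with propulsion on. Persistently driven Potts cells can fragment and pass through neighbours that should block them, which might speed their escape. If they split, rerun with a connectivity constraint to see whether the radius falls, and recheck the single-cell fit, since the constraint rejects some moves.

Before refitting, measure both radii the same way, ideally from matching masks, since the outermost simulated cell can lie far beyond a thresholded outline. Fit to the first 12 hours and keep the 24-hour point as your test.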